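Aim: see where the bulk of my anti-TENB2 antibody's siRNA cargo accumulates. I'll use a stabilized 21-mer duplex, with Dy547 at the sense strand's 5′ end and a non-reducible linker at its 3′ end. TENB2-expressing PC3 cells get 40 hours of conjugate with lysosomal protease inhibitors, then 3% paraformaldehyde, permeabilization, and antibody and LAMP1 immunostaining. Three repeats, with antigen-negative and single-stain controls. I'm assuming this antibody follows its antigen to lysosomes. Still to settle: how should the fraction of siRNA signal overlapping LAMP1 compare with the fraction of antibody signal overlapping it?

The two fractions should be about the same, and both should be high if the antibody follows TENB2 to lysosomes. I expect Dy547 and antibody staining to share mostly LAMP1-positive puncta, with some of each at the surface or in earlier endosomes.

The linker is non-reducible, so the siRNA travels wherever the antibody goes. The dye and linker are on the same strand, so even separation of the duplex would leave the label attached. Protease inhibitors slow digestion of the antibody, preserving both that connection and the epitopes needed for staining.

Could the dye part company with the antibody over 40 hours and then wash out on permeabilization? That would take cleavage of the sense strand, which protease inhibitors won't prevent. However, the duplex is stabilized, and any cleavage would happen mainly after arrival in lysosomes. Some loss there might trim the siRNA overlap, but it would have to be extensive to change the pattern. Intact conjugate is held in place when paraformaldehyde crosslinks the antibody.

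Endosomal escape won't open an appreciable gap either. It typically involves roughly a few percent of the cargo at most, and that diffuse signal would barely register beside bright vesicles.

I'll calculate each channel's fraction within the same LAMP1 mask, using antigen-negative cells for background and single stains for bleed-through. The bulk of the siRNA should be with its antibody in late endosomes and lysosomes.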